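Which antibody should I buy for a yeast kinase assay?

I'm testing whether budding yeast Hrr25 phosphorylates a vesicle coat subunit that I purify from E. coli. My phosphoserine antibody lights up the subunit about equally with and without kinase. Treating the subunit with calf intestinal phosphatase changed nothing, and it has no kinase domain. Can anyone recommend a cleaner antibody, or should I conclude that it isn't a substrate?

Best answer: Hold off on both, because your antibody may be right. Bacteria have protein kinases too, and your subunit could have picked up phosphate during expression. A large starting signal can hide a real contribution from Hrr25.

The failed phosphatase treatment doesn't settle it. Alkaline phosphatases can leave such a signal visibly unchanged, and even lambda phosphatase may only weaken it. There is little evidence on how many proteins behave this way, so test yours as follows.

1. Send untreated subunit for mass spectrometry, with phosphorylation allowed on serine, threonine and tyrosine. Phosphopeptides show that real phosphate is present, although stretches without coverage remain unknown. If you have a doublet, submit each band.

2. Set aside enough of that same prep for every comparison. Purification conditions, including phosphatase inhibitors, can change the starting level.

3. Try lambda if you want a lower background, but check the outcome on a blot. Remove or inhibit it before the assay so that it cannot undo the kinase's work.

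4. Measure what Hrr25 adds, which matters more than anything else here. With gamma-labelled radioactive ATP, the existing phosphate is invisible. Run the full mix alongside tubes lacking subunit, lacking Hrr25 and containing kinase-dead Hrr25.

5. If you can't use isotope, add a no-ATP tube and take unsaturated exposures. Work out P/S for each lane, where P is phospho-signal and S is the amount of subunit. New signal is P/S for the full mix minus P/S for the no-kinase lane. Believe it only if it repeats and depends on both ATP and active enzyme. A flat result over heavy background is weak evidence against phosphorylation.

6. If you go on to locate sites, submit reacted and unreacted portions together. Assign Hrr25 only those that emerge or grow, then confirm that mutating them cuts new incorporation.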